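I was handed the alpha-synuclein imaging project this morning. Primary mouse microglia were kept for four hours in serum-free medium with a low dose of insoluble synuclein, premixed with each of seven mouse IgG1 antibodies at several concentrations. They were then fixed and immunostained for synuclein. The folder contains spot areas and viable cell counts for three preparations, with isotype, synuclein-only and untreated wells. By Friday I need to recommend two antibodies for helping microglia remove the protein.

Each spot is protein that entered a cell and had not been digested by fixation. With fresh material available throughout, a bright cell could be eating quickly or digesting badly. I mustn't simply pick the brightest wells.

With tau, Fc-competent IgG1 can roughly halve staining, while preventing Fcγ receptor binding can roughly double it, apparently because complexes enter and persist. That rests on limited evidence, and I need to establish the direction for synuclein myself.

I'll calculate S as above-background spot area per viable cell, then 1 − S(candidate)/S(isotype) for each dose within each preparation. Consistent lowering earns a provisional place on my shortlist.

Could dim cells just mean blocked entry or hidden epitopes? I'll confirm that our detection antibody is non-mouse and binds far from the candidates. Then I'll add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml, and look for a rebound. I also want bafilomycin A1 from an hour beforehand, with and without antibody, since it inhibits basal degradation too. Measuring loss from the medium will address entry. Friday's choices stay provisional until those checks are done.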